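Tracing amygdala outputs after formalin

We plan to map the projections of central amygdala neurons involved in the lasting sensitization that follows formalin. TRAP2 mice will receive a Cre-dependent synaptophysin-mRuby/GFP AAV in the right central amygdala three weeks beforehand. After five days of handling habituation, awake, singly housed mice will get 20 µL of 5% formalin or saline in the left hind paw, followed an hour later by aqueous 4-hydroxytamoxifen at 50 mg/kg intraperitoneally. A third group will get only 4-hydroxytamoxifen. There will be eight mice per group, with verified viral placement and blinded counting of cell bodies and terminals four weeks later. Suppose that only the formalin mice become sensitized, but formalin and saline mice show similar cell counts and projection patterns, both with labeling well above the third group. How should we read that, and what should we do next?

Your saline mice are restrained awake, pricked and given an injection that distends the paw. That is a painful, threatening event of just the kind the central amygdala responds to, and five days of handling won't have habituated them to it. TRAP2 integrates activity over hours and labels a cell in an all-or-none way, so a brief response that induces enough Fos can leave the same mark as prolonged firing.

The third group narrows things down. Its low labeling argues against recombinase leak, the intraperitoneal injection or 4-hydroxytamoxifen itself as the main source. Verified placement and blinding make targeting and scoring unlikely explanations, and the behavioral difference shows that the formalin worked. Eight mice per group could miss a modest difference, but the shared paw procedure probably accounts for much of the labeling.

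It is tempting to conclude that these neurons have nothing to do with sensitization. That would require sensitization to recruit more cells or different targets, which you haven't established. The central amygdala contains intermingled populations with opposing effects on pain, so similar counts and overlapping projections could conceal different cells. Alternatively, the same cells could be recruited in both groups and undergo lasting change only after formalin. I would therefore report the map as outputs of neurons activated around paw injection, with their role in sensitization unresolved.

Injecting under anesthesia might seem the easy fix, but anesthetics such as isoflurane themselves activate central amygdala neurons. The better question is whether you opened the tagging window at the right time. You want neurons involved in a lasting state, yet you gave 4-hydroxytamoxifen when the Fos response to restraint and puncture was likely near its height. That brief response should die away over a few hours, while an inflamed paw should go on driving the amygdala. Early dosing may therefore have hidden the cells you want under a label that both groups share.

I would keep the three groups and move the drug to four or five hours after the paw injection. The exact delay needs checking, so run a few mice per group before committing the full viral cohort. Saline counts should fall close to those in mice given only 4-hydroxytamoxifen, with formalin counts remaining clearly higher. Once that contrast appears, trace the outputs using the later tag, which should favor neurons active as sensitization develops. Describe those projections as associated with sensitization, since a map alone cannot show that they cause it.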